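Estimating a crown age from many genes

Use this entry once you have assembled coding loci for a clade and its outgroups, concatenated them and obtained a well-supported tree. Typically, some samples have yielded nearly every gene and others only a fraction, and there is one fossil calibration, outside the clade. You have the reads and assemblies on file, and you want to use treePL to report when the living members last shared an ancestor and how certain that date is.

Branch lengths depend on how sequences were assembled, aligned and filtered, even when relationships do not. Dates inherit this dependence because, with depths in substitutions per site, crown age ≈ calibration age × crown depth / calibrated node depth. Processing alone can change an age by a third or more. Resampling one matrix cannot reveal this, as all replicates share its history.

1. Build at least two defensible alignments of identical loci and samples, including a codon-aware one. Divergent outgroups may align differently and alter the ratio. When revisiting published work, reproduce its pipeline too, as a baseline.
2. Apply three completeness cutoffs to each, such as 15%, 50% and 80% of genes per sample, because incomplete samples can distort depths. Suit the cutoffs to your recovery, and retain the taxa defining both nodes.
3. For each matrix, re-estimate branch lengths, cross-validate smoothing and date bootstrap replicates. Leave the calibration unchanged so that differences reflect processing. These first three steps matter most.
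4. Date organellar genomes separately, since their rates and recovery differ. Be cautious with slowly evolving, poorly recovered mitochondrial genes.
5. Trace non-overlapping intervals to their source by comparing depth ratios, examining outgroup alignments and long terminal branches, and altering one step at a time. Repeat with shared taxa to separate out the effect of sampling.
6. Try other calibration ages and clock models on the preferred, youngest and oldest versions, because these add uncertainty of their own.
7. List all estimates with their intervals, and select one on data quality. Lead with the span of defensible results, calling it a sensitivity range, because it carries no 95% probability.

Do not forecast agreement with a published date before finishing. Little is known about how large these shifts usually are or which way they go, so measure yours. Expect smaller ones where calibrations closely bracket the node.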